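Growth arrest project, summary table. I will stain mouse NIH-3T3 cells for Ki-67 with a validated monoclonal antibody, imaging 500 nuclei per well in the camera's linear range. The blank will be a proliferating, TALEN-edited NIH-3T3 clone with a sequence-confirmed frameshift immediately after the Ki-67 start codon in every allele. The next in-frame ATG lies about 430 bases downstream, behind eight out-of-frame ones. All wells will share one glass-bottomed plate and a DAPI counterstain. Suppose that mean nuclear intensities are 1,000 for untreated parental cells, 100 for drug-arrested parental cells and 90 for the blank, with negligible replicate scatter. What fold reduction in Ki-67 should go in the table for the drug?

Subtracting the blank gives 910 divided by 10, or 91-fold, whereas the raw intensities give tenfold. The larger figure rests on a denominator of just ten units, about 1% of the untreated signal. It therefore requires the blank to be free of Ki-67 to well within 1%. Negligible scatter, a linear camera and a shared plate make the readings precise, but do not establish that.

A frameshift immediately after the start codon leaves nearly the entire coding sequence intact. Ribosomes that bypass that start, or reinitiate after the short reading frame, could make a protein lacking only about 140 of some 3,000 residues. It would probably still enter the nucleus and carry the epitope, so antibody validation offers no protection. The eight intervening out-of-frame ATGs should intercept most scanning ribosomes, and nonsense-mediated decay may reduce the message. Those barriers make substantial expression unlikely, but they cannot guarantee the near-total suppression required here, particularly in proliferating cells that actively transcribe the gene.

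The arithmetic is unforgiving. If the clone retains 1% of parental Ki-67, true background is about 81 and the reduction is about 48-fold. At 5%, background is about 42 and the reduction is about 17-fold. If all 90 units were residual protein, it would be tenfold. None of this demonstrates leakage, but the three readings cannot distinguish these cases, and DAPI does not help.

Arrest might also alter nuclear size or autofluorescence, and a shift of a few units would move the corrected ratio greatly. The raw ratio is much less sensitive, and any shared background makes it an underestimate.

Enter "at least about 10-fold", with a footnote giving the three intensities and stating that the blank may retain truncated Ki-67. I am confident in that lower bound. The real reduction may be much larger, but these data do not justify reporting 91-fold.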